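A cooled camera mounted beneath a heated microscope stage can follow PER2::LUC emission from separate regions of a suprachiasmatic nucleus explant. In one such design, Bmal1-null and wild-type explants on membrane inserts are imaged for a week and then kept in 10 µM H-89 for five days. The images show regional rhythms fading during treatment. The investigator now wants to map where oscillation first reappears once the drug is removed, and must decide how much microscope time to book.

Book enough time for two washouts, each followed by imaging. Wild-type tissue resumes cycling immediately, but Bmal1-null tissue usually stays arrhythmic until the medium has been changed a second time, although H-89 is reversible. A session covering only the first change will probably end before the event of interest.

Move each insert to a new dish containing 1.2 mL of warm, drug-free medium with 0.1 mM luciferin. Seal it and image at 36 °C for three to seven days. Repeat the transfer, realign the field, and image for at least another week. Handle wild-type and vehicle controls identically, and move additional mutants into fresh H-89 each time to test the effect of handling.

Subtract drift from each region's trace and look for repeated peaks, comparing their spacing with that explant's baseline. Neither a single flash nor a brighter image establishes recovery, and a steady 24-hour period should not be required.

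The evidence for this behavior is limited and the best interval is unknown, so report the fraction recovering after each change separately.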